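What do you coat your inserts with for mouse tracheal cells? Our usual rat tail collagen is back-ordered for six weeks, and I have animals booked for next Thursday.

Rat tail collagen I is the standard coating, and another supplier's version is the simplest replacement. Corning, Gibco and Sigma all sell it, or a neighbouring lab could probably spare some, since a milligram coats dozens of inserts.

Dilute it to 50 µg/mL in sterile 0.02 N acetic acid and add about 100 µL per 6.5 mm insert or 400 µL per 12 mm insert. Leave overnight at room temperature, aspirate, air dry and rinse two or three times with PBS before seeding.

If you can't get any, use human placental collagen IV, which is widely used for airway cultures, including mouse. Dissolve it in dilute acetic acid, dilute to about 60 µg/mL and coat in the same way. Bovine collagen I, such as PureCol, is also reasonable at 50 to 100 µg/mL. With either substitute, keep your usual membrane and seeding density, and save any remaining rat tail collagen for a couple of comparison inserts.

I would keep the animal booking and coat by Tuesday, as the inserts will keep sealed at 4 °C until you need them. Leave the dish for the fibroblast adherence step uncoated so you don't lose epithelial cells to it, and give the seeded cells two to three days before judging attachment.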